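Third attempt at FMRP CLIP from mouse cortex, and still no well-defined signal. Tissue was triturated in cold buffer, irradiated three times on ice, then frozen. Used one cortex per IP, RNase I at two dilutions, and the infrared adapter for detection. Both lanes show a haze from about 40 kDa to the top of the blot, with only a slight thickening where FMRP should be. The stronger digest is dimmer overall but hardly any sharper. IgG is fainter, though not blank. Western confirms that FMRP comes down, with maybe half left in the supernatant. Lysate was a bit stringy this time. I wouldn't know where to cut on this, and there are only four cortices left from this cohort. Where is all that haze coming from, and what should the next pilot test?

The haze is most likely other crosslinked proteins riding down with FMRP. It sits on polysomes, stringy lysate traps extra material, and a mixture of proteins won't collapse to one band with RNase. Leftover infrared adapter and underdigestion are the next suspects.

Split one cortex across the pilot:

1. Clear the lysate properly. Use at least 1 ml of buffer, add Turbo DNase, sonicate until it pipettes freely, and spin at about 20,000 g for 20 minutes.
2. Compare your usual IP with a stringent one, using two five-minute 1 M NaCl washes containing detergent and a fresh tube after ligation. Losing haze while keeping FMRP indicates passengers.
3. Digest one stringent aliquot with ten times your strongest RNase. Sharpening implicates underdigestion.
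4. Include IgG and a no-ligase control. Signal without ligase suggests sticking adapter, so use less and wash more after ligation.

Look for a band roughly 15 to 25 kDa above FMRP's western position (about 80 kDa), then cut upwards from there in the milder digest. Half recovery is adequate.

If haze persists, denature in 1% SDS and dilute tenfold before the IP, checking that the antibody still works, or try sequential IPs with two antibodies. If unirradiated tissue gives the haze too, try another nitrocellulose product, since some retain uncrosslinked RNA. Optimise on spare cortex if possible, ideally alongside Fmr1 knockout tissue, and save the other three until you see a band.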